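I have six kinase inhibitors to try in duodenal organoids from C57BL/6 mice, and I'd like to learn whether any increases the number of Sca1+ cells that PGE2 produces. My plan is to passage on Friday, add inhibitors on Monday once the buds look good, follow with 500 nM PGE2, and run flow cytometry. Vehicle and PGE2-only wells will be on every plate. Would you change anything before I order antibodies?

Move the inhibitors to Day 1 of culture, even if that means passaging on Monday instead. Your current schedule would miss melatonin, which enhances Sca1+ induction in these organoids after Day 1 pretreatment but not after Day 3 pretreatment. The PGE2-only wells would give no warning, since they respond at both ages. Your inhibitors may differ from melatonin, but a late negative alone is too little reason to drop one.

1. On Day 1, add vehicle, each inhibitor, or 500 µM melatonin as a reference, in paired wells.
2. After equal pretreatment times, give one well of each pair 500 nM PGE2.
3. Harvest together and measure the Sca1+ fraction. Don't borrow controls from older plates, where PGE2 acts less strongly.
4. Repeat with three independent cultures.

The melatonin wells will grow and bud less, a reversible change that does not mean cells are dying. If melatonin fails to enhance, fix the assay before judging anything else. When it works, advance each inhibitor whose combined effect over vehicle is larger than its own effect plus that of PGE2.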